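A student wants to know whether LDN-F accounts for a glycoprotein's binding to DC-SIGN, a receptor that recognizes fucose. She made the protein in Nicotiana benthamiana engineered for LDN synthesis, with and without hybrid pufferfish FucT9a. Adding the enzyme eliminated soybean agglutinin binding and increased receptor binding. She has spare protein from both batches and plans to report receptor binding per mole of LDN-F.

Question 1. Can she attribute the increased binding to LDN-F?

She cannot yet do so. The lectin fails to bind both when fucosylation masks GalNAc and when GalNAc is absent. FucT9a can produce limited LDN-F together with substantial fucosylated terminal GlcNAc, which could also engage a fucose-recognizing receptor. Assuming full conversion would overstate the amount of LDN-F and might credit it with another glycan's activity.

Question 2. How can she establish what the protein carries?

She should first probe both batches with anti-LDN-F. Weak staining despite lost lectin binding points toward side products, but even clear staining can come from a minor motif.

She should then release glycans with PNGase A, attach anthranilic acid, and acquire negative-mode spectra before and after digesting with β-N-acetylglucosaminidase and β-N-acetylhexosaminidase together. This strips unfucosylated antennae and spares both fucosylated products. Peaks follow m/z ≈ 1030 + 203 × antennary HexNAc residues + 146 × fucoses + 132 × xyloses. With core xylose and fucose, 1860 is single LDN-F and 1657 is fucosylated GlcNAc. A peak at 1714 counts as LDN-F lacking core fucose only if it resists digestion, since LDN and two terminal GlcNAcs share that mass.

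Each product's approximate share is its intensity over total glycan intensity after digestion. The batch without FucT9a must digest completely, and the batches should rank as they do on the blot.

Question 3. How should she proceed with the receptor work?

She should report the two shares separately and warn that either product could contribute to binding. Without spectra, she should give no ratio or value per mole of LDN-F. A cleaner test would use protein made with Schistosoma mansoni FucTD or FucTE, which are expected to give mostly LDN-F without detectable fucosylated terminal GlcNAc. Because that expectation rests on semiquantitative evidence from one carrier and host, she should analyze the new batch too.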